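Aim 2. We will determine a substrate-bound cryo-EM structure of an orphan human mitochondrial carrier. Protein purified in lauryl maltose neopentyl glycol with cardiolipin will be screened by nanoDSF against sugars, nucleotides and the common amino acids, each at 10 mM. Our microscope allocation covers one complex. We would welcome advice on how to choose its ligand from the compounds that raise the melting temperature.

Review. The screen varies the additive while holding the protein fixed, yet the aim requires a claim about what this protein in particular recognises. Such a design ranks together two kinds of compound: those that suit the target, and those that would act on its relatives just as well. If the true partner is missing from the library, the second kind can come first. Here that could commit your only microscope session to an amino acid with no place in the substrate site.

Glycine and alanine are the ones to watch. At only 10 mM, they can add roughly 0.5 to 1°C to the melting temperature of detergent-purified mitochondrial carriers that transport something else entirely. Nobody knows why. Good replicates, their resemblance to each other and a quiet remainder of the library would not justify choosing either.

Please write the selection rule into the aim. Test each hit at 10 and 50 mM on the target and on several carriers with unrelated substrates, such as the phosphate, dicarboxylate and oxoglutarate carriers, matching buffer, detergent and lipid. Subtract each protein's own baseline. Favour a compound that shifts the target while leaving the others within error, and check it for transport before calling it a substrate. If none qualifies, broaden the library before booking the microscope.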